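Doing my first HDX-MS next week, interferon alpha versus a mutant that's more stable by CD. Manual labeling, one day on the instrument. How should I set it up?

Run both proteins side by side at 30 seconds, 5 minutes, 1 hour and 4 hours, in triplicate. Core stabilization often shows only at long times. If the mutation steadies a labile helix, though, CD may overstate the core's gain because it counts every helix, so check nearby peptides at early times. Those 24 injections plus controls will fill the day, so label beforehand, flash freeze, and thaw each identically.

Dilute 20 µM protein tenfold into D2O buffer at 25 °C. Quench 1:1 with ice-cold 4 M guanidinium and 0.4 M TCEP to a final pH of 2.5, allowing two minutes on ice before pepsin, because interferon's disulfides hinder digestion. Check that pH on a mock mixture.

Inject about 50 pmol, starting with undeuterated maps of both proteins. If coverage is poor, lengthen the reduction. Alternate proteins, include blanks, and compare only identical peptides. If time runs short, drop a middle time point before sacrificing replicates.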